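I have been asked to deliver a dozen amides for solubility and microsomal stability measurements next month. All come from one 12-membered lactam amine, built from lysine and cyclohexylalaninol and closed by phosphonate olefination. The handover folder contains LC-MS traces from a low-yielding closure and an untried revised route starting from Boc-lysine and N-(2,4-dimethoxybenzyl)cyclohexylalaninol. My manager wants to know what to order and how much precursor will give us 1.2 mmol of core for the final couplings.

The dimethoxybenzyl (Dmb) group in that revised route would sit on the nitrogen attached to the aldehyde's α-carbon. I can see that it was meant to fold the chain, but bulk there can shut down closure, probably by shielding the carbonyl. All twelve compounds depend on that step. I will put Dmb on the lysine ε-nitrogen, which means ordering plain cyclohexylalaninol. I will also swap Boc for Cbz, which tends to allow better cyclization.

My route will run as follows.

1. I will warm Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight, then filter off the product. This has to precede acylation.
2. I will introduce the phosphonate using diethylphosphonoacetyl imidazolide (2 equivalents) and sodium carbonate in aqueous dioxane.
3. PyAOP and DIPEA will attach the amino alcohol without hydroxyl protection.
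4. Ninety minutes with Dess–Martin periodinane (1.2 equivalents) in dichloromethane, followed by thiosulfate and bicarbonate washes, will provide the aldehyde.
5. That goes in crude, over two hours, to Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF. It then stirs overnight at room temperature at roughly 5 mM.
6. I will free the core with 9:1 TFA/thioanisole for four hours at 50 °C. The twelve acyl groups go on afterward, which spares any acid-sensitive ones.

For budgeting, I will assume that three-quarters of the precursor becomes ring, and provisionally allow for losing a third during deprotection and purification. That makes the requirement 1.2 ÷ (0.75 × 0.67), or about 2.4 mmol, and the closure needs roughly 480 mL of THF.

The placement rule rests on limited evidence, so I want a pilot before promising a date. I will look for the monomer mass, a vinyl coupling around 15 Hz and disappearance of aldehyde, then replace my assumed yields with the real ones.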